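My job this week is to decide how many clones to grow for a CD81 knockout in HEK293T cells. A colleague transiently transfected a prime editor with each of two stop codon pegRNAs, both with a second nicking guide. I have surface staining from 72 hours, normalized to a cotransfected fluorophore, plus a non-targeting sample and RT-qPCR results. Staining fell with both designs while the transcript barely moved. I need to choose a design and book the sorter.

The clone count depends on the fraction of alleles edited, and I don't have that yet. A nickase brought to a reporter can lower protein without writing anything, and fresh pools may behave similarly at endogenous genes. Our non-targeting guide never takes the editor to CD81, so it would miss this. Neither steady mRNA nor delivery normalization excludes it. If I trust the staining, I could grow too few clones from the wrong design.

First, I'll repeat the transfection with matched groups: editor plus non-targeting guide, editor plus pegRNA, and Cas9 H840A without reverse transcriptase plus that pegRNA. Each design gets its own nickase group, second guide included, since their backgrounds may differ.

Second, I'll split each sample at 72 hours between staining and DNA extraction.

Third, I'll deep-sequence the target amplicons. Efficiency is the number of reads carrying exactly the intended edit divided by all aligned reads. Indels get their own column.

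Fourth, I'll label normalized staining N for non-targeting, K for nickase and P for prime editor. Total loss is 1 − P/N, background is 1 − K/N, and loss associated with editing is roughly 1 − P/K. That last estimate is unvalidated. It assumes multiplying effects, equal background from both enzymes and no signal from edited alleles. I'll compare it with sequencing across replicates and use the reads if they conflict. There is no standard correction I could borrow instead.

Then I can choose. With sequenced efficiency e and c gene copies, independent editing would give one fully edited clone in about 1/e^c. Alleles aren't really independent, so this is only a rough guide, but with two copies a twofold overestimate would cut my planned clone count fourfold.

Finally, I'll confirm the knockout in sequence-verified homozygous clones after expansion, when the editor is gone and its background should matter little.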